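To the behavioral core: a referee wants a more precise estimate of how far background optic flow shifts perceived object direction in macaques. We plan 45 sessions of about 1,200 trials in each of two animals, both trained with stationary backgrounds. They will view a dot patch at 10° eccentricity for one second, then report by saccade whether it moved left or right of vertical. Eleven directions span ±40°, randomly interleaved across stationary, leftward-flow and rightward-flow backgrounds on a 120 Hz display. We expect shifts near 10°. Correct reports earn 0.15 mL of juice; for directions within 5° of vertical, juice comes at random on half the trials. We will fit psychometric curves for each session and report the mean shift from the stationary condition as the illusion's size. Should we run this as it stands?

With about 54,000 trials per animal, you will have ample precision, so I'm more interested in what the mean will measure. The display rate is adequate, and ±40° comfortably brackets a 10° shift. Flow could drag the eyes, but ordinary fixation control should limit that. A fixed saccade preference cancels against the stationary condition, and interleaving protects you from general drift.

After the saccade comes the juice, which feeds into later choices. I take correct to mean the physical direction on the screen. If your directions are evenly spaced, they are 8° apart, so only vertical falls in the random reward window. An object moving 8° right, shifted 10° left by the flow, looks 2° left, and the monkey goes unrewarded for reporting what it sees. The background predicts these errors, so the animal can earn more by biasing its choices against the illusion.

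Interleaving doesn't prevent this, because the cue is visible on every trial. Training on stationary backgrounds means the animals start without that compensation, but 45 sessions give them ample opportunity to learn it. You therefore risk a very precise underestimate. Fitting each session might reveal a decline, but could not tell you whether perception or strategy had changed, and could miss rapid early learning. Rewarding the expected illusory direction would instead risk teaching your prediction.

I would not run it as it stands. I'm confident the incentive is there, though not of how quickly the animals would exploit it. Under what rule would honest reporting earn the most juice? Whenever the scored directions are symmetric about physical vertical, the best paid strategy is to switch answers at physical vertical, which means cancelling the illusion. Widening the random window, or always or never paying inside it, leaves that optimum where it was. To remove the incentive, you have to move the reward boundary to where the monkey's own percept switches, and measure that point as you go.

Your stationary trials make this possible, provided they are perceptually unbiased and any side preference is common to all backgrounds. Fit all three conditions together, letting the stationary trials fix the shared decision bias and giving each flow its own additional shift. Begin with priors near your expected shifts, with a spread of 5 to 10°, update them each trial, and let earlier sessions inform later ones. Pay for a rightward report when the direction lies right of that background's estimated perceptual boundary, and likewise for left, excluding the shared bias. Report those perceptual shifts as the illusion's size.

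This depends on the estimate settling faster than the animal learns to compensate. Before the first flow session, confirm that your code recovers known shifts from simulated reward learners, even when its starting guess is wrong.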